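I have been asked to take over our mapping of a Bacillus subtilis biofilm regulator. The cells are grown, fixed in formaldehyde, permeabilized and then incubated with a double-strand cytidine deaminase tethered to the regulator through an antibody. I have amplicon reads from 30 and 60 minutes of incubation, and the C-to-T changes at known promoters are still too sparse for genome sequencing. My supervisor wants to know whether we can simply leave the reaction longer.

Extend the incubation, and estimate its length from the usual saturation curve. That is what I will tell my supervisor.

I would hesitate if we were inducing a deaminase fusion in a growing culture. There, the edited share can crest at around a day and then shrink across promoters, most likely because cells with fewer harmful mutations take over. Our cells were fixed before they met the enzyme. They cannot divide, so an edited genome has no way of being outgrown.

I will therefore take the edited fraction f at 60 minutes, calculate the hourly rate as k = −ln(1 − f), and project later values with 1 − exp(−kt). The 30-minute reads give me a check on that rate. While editing is sparse, doubling the time should roughly double the signal.

The enzyme may lose activity and some DNA may be inaccessible, so I could reach a plateau sooner than calculated. Background will also build up. I will run an untethered deaminase control for the same duration and check the amplicons before ordering genome libraries.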